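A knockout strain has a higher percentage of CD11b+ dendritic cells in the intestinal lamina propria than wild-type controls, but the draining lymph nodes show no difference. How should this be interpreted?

For now, it shows a change in the composition of the lamina propria, which does not necessarily mean more CD11b+ DCs. Unchanged nodes are compatible with a local effect and do not by themselves demonstrate a migration defect.

I would consider these explanations in order:

1. Another population has fallen. Losing CD103+CD11b− DCs, for example, raises the CD11b+ percentage automatically. Bead-based counts of every subset per centimetre of gut will settle this, so do them first.
2. The gate includes macrophages or monocyte-derived cells, especially if the knockout has mild inflammation. Exclude CD64+ and Ly6C-high cells, confirm DCs with CD26, and check faecal lipocalin-2. In colon, some macrophages lack CD64 even at steady state, so plot CD14 against CD26 within the CD103−CD11b+ gate to see whether the increase lies in CD14+CD26− macrophages or in CD26+ DCs, some of which also express CD14.
3. DCs really accumulate through greater recruitment, proliferation or survival. If counts are up, examine pre-DCs, EdU incorporation and active caspase-3.
4. Emigration is impaired. This would usually lower migratory DC numbers in the nodes, but resident DCs can mask that. Gate MHCII-high migratory cells separately, and sample the nodes draining the affected segment. If still suspicious, measure CCR7 and DC arrival after oral R848.

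Use cohoused, sex-matched littermates processed on the same day, since microbiota and digestion both shift these percentages. Tissue sections provide a check that is independent of cell recovery. If the increase holds, 50:50 mixed bone marrow chimeras will show whether it is intrinsic to the DCs.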